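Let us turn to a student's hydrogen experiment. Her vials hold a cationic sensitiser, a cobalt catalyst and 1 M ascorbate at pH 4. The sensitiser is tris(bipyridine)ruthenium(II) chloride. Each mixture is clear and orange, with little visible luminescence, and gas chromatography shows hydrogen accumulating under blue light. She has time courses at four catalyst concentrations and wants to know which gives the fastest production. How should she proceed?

Flexible cationic dyes that only work when aggregated can be dissolved, and so switched off, by concentrated ascorbate. Those dyes need deliberate assembly with a charge-diffuse anion such as iodide. But look at her sensitiser. This ruthenium complex has a long-lived excited state as a dissolved ion, so a clear solution is just what she wants. The dim luminescence is expected, because ascorbate quenches it by donating an electron. She should fit the early linear part of each time course and compare slopes across replicates at equal illumination, as usual.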